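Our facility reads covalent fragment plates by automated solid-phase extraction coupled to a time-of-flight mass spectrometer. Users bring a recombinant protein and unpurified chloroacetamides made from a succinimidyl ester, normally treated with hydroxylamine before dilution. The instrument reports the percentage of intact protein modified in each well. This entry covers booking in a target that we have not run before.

1. Incubate the target under assay conditions with DMSO, hydroxylamine, and quenched and unquenched amine-free blanks. Hydroxylamine can abolish a protein's signal even when its homologues cope, and desalting afterwards may not rescue it.
2. Compare absolute intensities, because percentages conceal losses.
3. If hydroxylamine lowers the signal, run unquenched, provided that blank stays mostly unmodified. If it is heavily modified, use less ester or purify.
4. Keep reagent-only wells and reject multiple labelling, since leftover ester acylates proteins.
5. Confirm hits with pure material, because crude mixtures can mislead.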